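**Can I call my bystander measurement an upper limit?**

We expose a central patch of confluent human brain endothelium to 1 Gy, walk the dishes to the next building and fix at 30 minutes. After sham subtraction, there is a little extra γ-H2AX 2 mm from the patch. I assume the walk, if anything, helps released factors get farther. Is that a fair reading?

**Best answer:** Your value is more likely an underestimate. The cells seem to regenerate the signal as it spreads, so diffusion does not cap its reach. Walking probably washes away the local messengers feeding that relay, a loss that unirradiated shams cannot register.

Repeat with dishes left warm and unmoved, in the same medium, until fixation. Include walked dishes fixed at the same time, and shams for both. Stationary minus walked damage, each sham-subtracted over a predefined band, gives your handling bias. The evidence is limited, so measure that difference instead of applying a multiplier.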